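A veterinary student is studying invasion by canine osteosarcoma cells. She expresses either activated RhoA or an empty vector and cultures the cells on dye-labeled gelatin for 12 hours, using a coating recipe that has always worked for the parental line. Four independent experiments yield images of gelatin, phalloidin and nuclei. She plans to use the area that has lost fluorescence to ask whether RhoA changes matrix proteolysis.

**1. What must she look at before measuring, and why?**

She must look at raw gelatin alongside phalloidin in both groups. RhoA promotes contraction, so the modified cells may rip a coating that parental cells never damage. Software reads ripped and digested areas as equally dark. Because the error would fall mainly on one group, it could invent an increase or disguise a decrease. When digestion is sparse, one rip can contribute as much area as all the real spots in a field. If neither group has rips or folds, she can threshold normally.

**2. How should she obtain her measurements?**

She first writes down rules and applies them without knowing the group. Digestion usually produces dots or patches with no bright border, often near actin puncta. A sharp opening next to bright, gathered gelatin suggests a rip, especially near heavy stress fibers. She cannot rely on size, since digested spots fuse, or assume that cell-free gaps are digestion trails.

Next she traces rips and folds and withholds them from both the background calculation and the degradation mask. She picks one threshold using intact gelatin and unmistakable digestion. For each coverslip, she divides digested area by nuclei, taking both from the same scorable regions. She also records the percentage of cells with actin puncta over digested spots, because degradation can change severalfold without that percentage moving.

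**3. How can she judge whether the answer is trustworthy?**

She reports ripped area and the proportion of cells excluded per group. Those cells may be the ones most affected by RhoA, so she compares results with and without exclusion across her four experiments. A group whose gaps cannot be distinguished is reported as unquantifiable.

The sorting rules rest on reasoning and have not been validated. She can test them with the metalloprotease inhibitor GM6001, under which digestion should largely stop while ripping continues. Cortactin or Tks5 staining helps confirm invadopodia. If ripping dominates, she should try a shorter incubation or stronger crosslinking for both groups.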